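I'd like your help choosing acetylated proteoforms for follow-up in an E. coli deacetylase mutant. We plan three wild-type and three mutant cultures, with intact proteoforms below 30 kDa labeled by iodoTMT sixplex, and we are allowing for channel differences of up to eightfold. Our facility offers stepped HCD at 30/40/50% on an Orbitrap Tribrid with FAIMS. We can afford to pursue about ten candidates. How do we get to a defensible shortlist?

Your shortlist can only draw on proteoforms that you quantify, so the acquisition matters most. In samples like these, the facility's method gives all six reporters for about a quarter of cysteine-containing identifications. An accuracy control made from one lysate still looks fine, and good candidates would drop out unnoticed.

1. Ask for two MS2 scans on every precursor, with CID at 25% for identification and HCD at 80% for reporters. Expect about 30% fewer identifications and about double the number quantified.

2. Check the sequences of any favorite targets for cysteine. Those without it receive no tag and need another assay.

3. Size your expectations accordingly. Around 60% of cysteine-containing identifications should be quantifiable, or a quarter to a third of all identifications. Acetylated forms will be a subset of those.

4. If you can spare an injection, run the real pool under both schemes. Compare the number quantified and the proportion of cysteine-containing identifications with a full reporter set. The facility's method is worth keeping only if it quantifies as many. Should both disappoint, inspect the faintest channels, the amount loaded and the labeling.

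5. Search the CID spectra with the cysteine tag specified and acetylation allowed. Link each identification to the HCD scan from the same precursor.

6. Retain proteoforms that have cysteine and all six reporters. Do not enter a missing wild-type reporter as zero, since that could manufacture a dramatic hit. List incomplete cases separately as unquantified.

7. Correct for the protein input per channel, then compare log intensities between the three mutant and three wild-type cultures, adjusting for multiple testing. Where the unacetylated form is also quantified, use it to distinguish increased acetylation from increased protein.

Book the two-scan method, and follow up the fully quantified acetylated forms with the largest consistent increases, up to your limit of ten.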